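A brain immune cell can be scored as carrying a mutation that its lineage should lack. This happens when single nuclei are genotyped from amplified transcripts and every well-supported molecule is accepted, possibly because of chimeras and barcode errors. In general, infrequent mistakes on abundant normal material inflate counts of the unusual.

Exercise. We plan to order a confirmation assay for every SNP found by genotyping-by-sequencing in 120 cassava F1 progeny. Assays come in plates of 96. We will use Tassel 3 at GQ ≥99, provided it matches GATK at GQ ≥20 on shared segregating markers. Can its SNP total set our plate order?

Solution. The total includes calls on normal material, where accuracy goes untested and small errors accumulate. Monomorphic sites stand in for the mutation-free cells, and false heterozygotes for the false mutants. We could buy plates for thousands of imaginary SNPs.

Despite its stricter-looking cutoff, Tassel 3 can give roughly thirtyfold more spurious SNPs, a tentative figure, with no disadvantage at shared markers. Before ordering, group all sites by heterozygosity: under 0.2, 0.2–0.8 and over 0.8. Divide the middle group at minor allele frequency 0.37. Count Mendelian errors in each group, including every minor-allele call in the lowest. Choose the caller from those counts, and leave the lowest group out of the order.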